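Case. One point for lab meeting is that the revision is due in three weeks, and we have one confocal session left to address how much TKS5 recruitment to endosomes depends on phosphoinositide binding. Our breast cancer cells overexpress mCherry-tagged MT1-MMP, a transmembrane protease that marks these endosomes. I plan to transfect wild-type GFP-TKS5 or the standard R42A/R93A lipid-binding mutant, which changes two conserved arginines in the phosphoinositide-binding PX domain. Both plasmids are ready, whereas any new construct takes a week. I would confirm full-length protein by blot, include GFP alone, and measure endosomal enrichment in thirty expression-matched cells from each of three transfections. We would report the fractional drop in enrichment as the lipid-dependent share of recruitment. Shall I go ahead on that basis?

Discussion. Calling the drop a lipid-dependent share assumes that the mutations remove all phosphoinositide binding and nothing else. I have measured neither part. The blot shows length, expression matching controls abundance, and GFP alone gives the background, but none tells me what the mutant domain can still do.

Residual lipid binding would make me underestimate the share. The opposite error worries me more. From what I know of PX domains, the conserved pocket arginines can also support local structure, and these domains can bind proteins, including SH3 domains, of which TKS5 has five. A full-length mutant might therefore be misfolded or differently closed. Meanwhile, my marker is an overexpressed transmembrane protein whose cytoplasmic tail crowds the very surface I am scoring. If TKS5 docks on that tail or its partners through the PX domain, the mutant could fall off because it lost a protein contact, and the images would look identical.

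Is that the stronger account? I still think lipids probably contribute, since TKS5 is known to bind PI3P and PI(3,4)P2, and endosomes carry plenty of PI3P. But the mutant being standard doesn't establish its selectivity here, and my number depends entirely on that. Another mutant would cost a week and inherit the ambiguity.

Removing the lipid while leaving the protein intact would separate the explanations without cloning. I'll split each of the three transfections between vehicle and a brief treatment with a selective VPS34 inhibitor, for both constructs, and fix everything for the one session. Far-red staining for EEA1, whose endosomal binding depends on PI3P, will show whether depletion worked.

If wild type falls to the mutant level and the mutant doesn't move, I'll be fairly confident in the lipid interpretation. If the mutant falls further, it retained some PI3P dependence. If wild type stays put, either another phosphoinositide or a protein contact could explain the mutant's defect, and I cannot assign it to lipid.

So I'll use the session with the inhibitor arm included, and report PI3P-sensitive enrichment and the mutation's effect separately, without calling the mutant's drop the lipid-dependent share.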